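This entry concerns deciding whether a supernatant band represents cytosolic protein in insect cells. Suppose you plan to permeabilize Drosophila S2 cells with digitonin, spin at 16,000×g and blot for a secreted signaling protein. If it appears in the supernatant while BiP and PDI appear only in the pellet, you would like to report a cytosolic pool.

In digitonin-treated mammalian cells, small membranes can carry cargo into this supernatant despite clean ER markers. Treat that as a risk in fly cells, and your band as an upper bound on free extracted protein.

To check, spin the supernatant at 100,000×g for 30 minutes at 4°C. Blot equal cell equivalents of every fraction for your protein, PDI, BiP and the fly counterparts of Hsp90 and ERGIC-53, using antibodies that recognize them. Hsp90 should be the only marker left in solution. If much of your protein pellets, score only what remains dissolved.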